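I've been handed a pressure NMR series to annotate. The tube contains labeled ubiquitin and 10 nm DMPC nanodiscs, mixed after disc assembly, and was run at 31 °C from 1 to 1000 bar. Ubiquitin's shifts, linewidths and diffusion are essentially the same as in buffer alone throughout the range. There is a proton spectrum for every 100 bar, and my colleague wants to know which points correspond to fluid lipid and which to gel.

The ubiquitin diffuses and tumbles as a free protein at every pressure. Anything lodged in a disc would travel with it and have much broader lines, so these bilayers are empty.

That settles which phase boundary I need. With a barrel spanning the membrane, I would expect the nearest lipids to stay disordered and the rest to gel late, perhaps by 600 bar. Reading phases from the pure lipid could then make me call a fluid sample gel. A protein out in the buffer has no such hold on the chains, and I have no reason to add an offset.

I'll use the usual estimate, with a melting temperature of about 25 °C and a slope of about 60 bar per degree. That gives 60 × (31 − 25), or roughly 360 bar. I'll plot acyl-chain intensity from the existing spectra to see the position and width of the drop. Points before it get marked mostly fluid, points after it mostly gel, and those on the slope transitional.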